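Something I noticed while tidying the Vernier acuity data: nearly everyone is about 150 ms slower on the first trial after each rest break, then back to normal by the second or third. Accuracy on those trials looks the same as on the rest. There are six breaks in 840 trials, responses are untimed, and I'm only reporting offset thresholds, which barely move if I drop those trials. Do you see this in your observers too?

What you describe is a very common pattern in psychophysics, and nothing is wrong. It's usually called a restart or warm-up cost. After a pause, people need a moment to settle their fixation, find the keys and get back into the rhythm of the task, and 150 ms that disappears within a trial or two is unremarkable.

It also has little opportunity to affect your result. The first trials after six breaks make up about 0.7% of your 840, and your thresholds depend on which response people gave, regardless of how long they took. Six trials per person is too few to detect a small accuracy change, but you've already done the check that matters by showing that the thresholds barely move without them.

I'd keep all the trials in and carry on with the analysis as planned. If you'd like to mention it, one sentence will do: "Excluding the first trial after each break did not appreciably change the thresholds."

If you ever use this task to measure response times, add two or three easy, unscored trials after each break to absorb the slowing. For the present study, there's no need to change anything.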